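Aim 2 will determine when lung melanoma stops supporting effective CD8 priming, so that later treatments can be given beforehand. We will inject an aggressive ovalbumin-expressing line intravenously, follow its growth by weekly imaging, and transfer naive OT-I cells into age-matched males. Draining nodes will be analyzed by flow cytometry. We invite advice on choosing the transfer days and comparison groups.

This aim looks for a decline along a timeline that begins with an experimental insult. In such designs, the first point may be artificially high, and recovery from the insult then resembles progressive disease. Here the insult is a bolus of tumor cells, many of which die. The applicants could infer an early window of good priming, closed by tumor growth, that established nodules never offered.

Within a week of seeding, small nodules can trigger naive CD8 cells while generating few IFNγ producers. A stable tumor with clear nodes can do the same, so neither expansion nor invasion is necessary. The vigorous day 1 response is probably a product of injection. As this isn't found consistently across laboratories, the aim should test it.

I recommend transfers on days 1, 7 and 14, treating the first as a positive control, plus unchallenged mice and a stable, noninvasive line. Measure CD69 at 24 hours and IFNγ at five days throughout. Verify node status by quantitative PCR at transfer and harvest. If the stable line also gives activation without IFNγ, the applicants should not attribute the loss to progression.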